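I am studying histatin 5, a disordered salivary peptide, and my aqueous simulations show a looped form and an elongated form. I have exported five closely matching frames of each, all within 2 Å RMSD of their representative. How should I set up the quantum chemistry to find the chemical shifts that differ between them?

Represent the solvent only as a continuum when you calculate shifts. Retained waters sit differently in each frame, and with so few frames they can broaden both distributions until most distinctions vanish. Your amide protons will come out too low, but error common to both forms cancels.

Relax each frame with PM7 in a fixed hydration shell, then discard that shell. Start with UCBShift-X or SPARTA+, which are inexpensive and tend to resolve states no worse than DFT for the nuclei they cover. Next obtain GIAO shieldings at ωB97X-D3/cc-pVDZ with COSMO (ε = 78.4), and apply δ = σ(reference) − σ + δ(reference).

From each form's means and standard deviations, compute S = |mean_A − mean_B| / √[(s_A² + s_B²)/2]. Expect a minority to clear the cutoff of 3.29, and do not preselect by element or atom type. Distrust amides whose hydrogen bond partner changes from water to peptide when the loop closes.

This advice has not held uniformly across labs. Test it by restoring the waters around several residues and seeing whether S falls.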